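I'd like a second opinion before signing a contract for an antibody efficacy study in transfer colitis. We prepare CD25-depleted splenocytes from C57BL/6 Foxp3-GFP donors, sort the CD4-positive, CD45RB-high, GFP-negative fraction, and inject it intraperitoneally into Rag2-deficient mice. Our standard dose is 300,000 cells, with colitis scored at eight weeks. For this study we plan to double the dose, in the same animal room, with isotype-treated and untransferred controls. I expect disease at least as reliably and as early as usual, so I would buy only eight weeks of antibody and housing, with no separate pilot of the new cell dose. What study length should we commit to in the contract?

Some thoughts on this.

The question is whether doubling to 600,000 cells could delay or weaken disease. The most plausible route would be carrying over enough regulatory T cells to suppress it. However, you deplete CD25, select CD45RB-high cells and exclude Foxp3-GFP-positive cells, which also removes regulatory cells with little CD25. Twice a very small contamination, at an unchanged ratio to effectors, is unlikely to protect. Some regulatory cells will arise after transfer, but that already happens at your working dose.

More cells could also mean less proliferation per cell, through competition for cytokines and antigen. That would concern me with a much larger inoculum, but 600,000 is close to the commonly used 400,000 to 500,000. A change in microbiota can make this model fail too, though staying in the room where it already works makes that risk small and no greater than usual.

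Next I wonder whether the result could be misread. Poor disease induction could resemble antibody protection, but the isotype group would reveal it. Background illness could resemble colitis, but it should appear in the untransferred mice. A real benefit might be obscured if disease became overwhelming or animals reached humane endpoints early. With only a twofold increase, I would expect at most a modest shift, which your routine weighing and endpoint rules should handle. Earlier onset would in any case give you no reason to buy more time.

I think your expectation is sound, and I am fairly confident that colitis will be present by your usual scoring date. Commit to eight weeks from transfer, with antibody and housing to match, and go ahead without a separate pilot.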